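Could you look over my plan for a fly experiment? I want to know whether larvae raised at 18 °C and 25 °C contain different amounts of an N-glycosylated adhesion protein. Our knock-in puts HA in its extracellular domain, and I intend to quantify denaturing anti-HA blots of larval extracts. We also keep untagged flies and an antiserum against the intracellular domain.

Begin by blotting identical extracts with anti-HA and your antiserum. Untagged larvae control for anti-HA, but the antiserum needs material lacking the protein. Compare the specific bands and their proportions at both temperatures.

In HEK293-derived cells, blotting an M3 receptor variant carrying extracellular HA and CLIP tags with Roche anti-HA misses the mature, glycosylated majority. Whether this extends to flies is unsettled, but it would leave much of your protein uncounted. Keep anti-HA if the patterns agree, and quantify with the antiserum if HA under-reports a band.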